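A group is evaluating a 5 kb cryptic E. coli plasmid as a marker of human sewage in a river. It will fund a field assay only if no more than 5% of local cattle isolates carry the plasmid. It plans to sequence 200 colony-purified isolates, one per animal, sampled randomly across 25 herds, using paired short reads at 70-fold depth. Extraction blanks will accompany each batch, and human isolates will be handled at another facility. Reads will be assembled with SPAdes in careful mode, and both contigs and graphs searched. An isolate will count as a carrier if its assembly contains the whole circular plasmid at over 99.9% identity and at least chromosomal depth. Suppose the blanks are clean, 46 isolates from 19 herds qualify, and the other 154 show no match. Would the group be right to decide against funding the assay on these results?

Forty-six carriers among 200 isolates is 23%, more than four times the funding limit. Animals within a herd share strains, so the observations are not fully independent, but the positives come from 19 of 25 herds. Even if clustering reduced the effective sample to 25, the lower confidence limit would be around 10%. Neither sampling error nor one unusual farm plausibly accounts for the excess.

The decision could therefore be wrong only if most positive calls were false. Contamination deserves consideration, because a small multicopy plasmid can assemble from relatively few stray reads. Here, however, human isolates are handled elsewhere, the blanks are clean, and each call requires at least chromosomal depth in a genome sequenced to about 70-fold. Trace carryover or index misassignment would generally give much shallower coverage, along with partial matches in other samples. A division into 46 complete plasmids and 154 isolates with no match fits real carriage. Requiring the whole circle at over 99.9% identity also excludes a distant relative that merely shares a replication region.

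Small plasmids can be missed during assembly, although searching the graphs reduces that risk. Testing one colony per animal also overlooks carriers among its other strains. Both limitations would make the plasmid more widespread in cattle than these results show, so neither could bring the figure down toward 5%. The criterion is in any case defined per isolate, which is what was measured.

The survey does not establish how much plasmid cattle actually deliver to the river, or whether sewage contains more. Those questions would matter for a different proposal, but the group set a specificity requirement in advance, and an essentially identical sequence in most local herds would leave a positive water sample ambiguous. Further confirmation would cost money with very little prospect of changing that conclusion.

The evidence supports, with high confidence, carriage well above the agreed limit in local cattle isolates. The group would be right to decide against funding the assay.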